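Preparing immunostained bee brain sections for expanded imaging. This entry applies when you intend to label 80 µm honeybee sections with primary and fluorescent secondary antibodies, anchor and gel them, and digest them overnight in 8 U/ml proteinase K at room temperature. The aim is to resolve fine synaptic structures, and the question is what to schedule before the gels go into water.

Expanded specimens are generally dimmer than conventional ones, so a single staining can leave fine structures faint. Anecdotally, fresh antibodies improve the signal despite the digestion. Stain as usual, then repeat the primary and secondary incubations after digestion and before expansion, using the original concentrations and times. Test this on one brain against a once-stained gel, including a control that gets both secondary rounds but no primary. Match settings and depth, and correct each gel for its expansion factor. Adopt the extra round if expected structures brighten and the control stays dark. Skip it if specific signal does not rise.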